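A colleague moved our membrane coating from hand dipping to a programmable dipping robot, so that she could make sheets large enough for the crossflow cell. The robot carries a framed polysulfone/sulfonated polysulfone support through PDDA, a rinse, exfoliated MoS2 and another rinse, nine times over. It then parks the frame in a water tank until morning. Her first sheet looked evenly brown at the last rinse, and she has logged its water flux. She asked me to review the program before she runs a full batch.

The last step needs changing. Parking the sheet in water protects the support's pores, but a fresh coating is held mainly by electrostatic attraction and can partly float away. A robot does nothing to strengthen that hold, and a good flux is no reassurance, because bare patches pass water easily.

End the program at the final rinse. Put the sheet in an oven at 60 °C for 10 minutes, and only then move it to the tank. This brief drying probably draws the film closer to the support. Use a timer, since a fully dehydrated support loses its permeability.

With free PDDA, she should expect to give up roughly two fifths of the permeability. Switching to PDDA-functionalized reduced graphene oxide, similar in size to the MoS2 flakes, should bring the loss nearer one fifth.

The evidence for better adhesion is visual and limited to one support and one drying condition. Before committing the batch, she should soak dried and undried offcuts, look for brown film in the water, and measure steady-state polyethylene glycol rejection before and after storage.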